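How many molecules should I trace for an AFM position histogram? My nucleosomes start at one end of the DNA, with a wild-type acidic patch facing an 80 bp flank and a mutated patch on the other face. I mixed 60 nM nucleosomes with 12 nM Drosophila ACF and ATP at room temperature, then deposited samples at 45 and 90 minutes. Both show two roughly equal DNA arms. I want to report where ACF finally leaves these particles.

Best answer: You need later depositions before more tracing. ACF moves these octamers toward their intact patch, through the middle and on toward the far end. With enzyme scarce, that second leg can take overnight to days, so equal arms at 90 minutes can be temporary.

Deposit again at 4, 17, 48 and 90 hours, keeping a no-ATP control throughout. Alongside, run 150 nM ACF, sampled from 15 seconds, to see the likely destination sooner. This timing rests on qualitative gels, so check that your 17- and 90-hour histograms match each other and the excess-enzyme result. Otherwise, report only the direction.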